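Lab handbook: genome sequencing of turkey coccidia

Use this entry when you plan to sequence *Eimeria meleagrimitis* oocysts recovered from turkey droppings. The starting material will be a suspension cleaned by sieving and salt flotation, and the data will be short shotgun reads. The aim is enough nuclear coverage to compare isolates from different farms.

Most people would sporulate the oocysts, extract straight away and submit any sample with enough DNA. Yield, however, does not reveal whose DNA it is. In cecal *E. tenella* of the Guelph strain, that schedule can lose about 90% of the nuclear depth obtainable after five weeks of storage. Whether turkey species or fecal material behave likewise is unsettled, so allow five weeks in your calendar and test first.

1. Take two equal aliquots of sporulated oocysts and bleach one. Wash both, bead-beat them and extract. This gives you two candidate preparations.
2. Count parasite genomes by qPCR of a single-copy nuclear gene. Multiply by the mass of one genome and divide by total DNA mass to estimate the parasite share. The mass is 0.06 pg for *E. tenella*, so adjust it if your species' genome size differs.
3. If either extract is mostly parasite, process the batch that way and sequence now. Success with bleach does not prove that outside DNA was the trouble, as bleach also changes the oocyst wall.
4. If neither passes, examine the lysate under a microscope. Many intact oocysts or sporocysts justify improving lysis and retesting.
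5. Otherwise, hold the batch for about five weeks in 2% w/v potassium dichromate at 21 °C with agitation. This is the treatment that works in *E. tenella*, possibly through loss of foreign DNA or easier breakage. In that species, about 16 days delivers some two-thirds of the depth.
6. Wash off the dichromate to keep it out of the extract, then break the oocysts and purify the DNA. Three 30-second bursts at 6000 rpm with 0.5 mm glass beads are a reasonable starting point.
7. Repeat the qPCR estimate to see whether storage helped your isolate. Size the sequencing order from that share, and add a wide margin for unmapped reads.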